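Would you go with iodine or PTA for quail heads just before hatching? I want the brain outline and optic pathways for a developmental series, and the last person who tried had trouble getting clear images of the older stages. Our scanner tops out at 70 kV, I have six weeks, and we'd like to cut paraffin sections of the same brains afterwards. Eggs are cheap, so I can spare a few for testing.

I'd use iodine. PTA can take weeks to penetrate a head that size, whereas iodine takes days, works at 70 kV and can be washed out before paraffin embedding. The earlier trouble was probably poor penetration through feathers, skin and skull.

1. Decapitate, remove the scalp and make a small opening in the skull roof. Fix in 4% buffered formaldehyde for two to three days at 4 °C, then rinse in PBS. Keep the eyes to preserve the optic nerves.

2. Stain in 1% iodine with 2% potassium iodide, made in 0.1 M phosphate buffer near pH 7.2, since acidification drives much of the shrinkage. Use 50 mL per head, rocking in the dark, and change it every two days.

3. Pilot six of the oldest heads, scanning pairs at four, seven and ten days. Choose the shortest time that gives an evenly stained centre and a clear chiasm. Young stages may need only a day or two.

4. Scan at 70 kV with 0.5 to 1 mm aluminium and roughly 10 to 15 µm voxels, wedged in a sealed, humid tube. Stained eyes can shadow the chiasm, so tilt the head until they lie at different heights.

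5. Destain in 2 to 3% sodium thiosulphate until the colour clears, wash well and embed. Take a pilot head through to sections alongside an unstained control, especially if you need antibodies.

Allow two to three weeks for the pilot, two for the series and the remainder for histology. Set all the eggs now, as Japanese quail take about seventeen days, and practise on younger stages while you wait if no late embryos are available.

Expect to see the optic nerves, chiasm, main tracts and tectum, with finer pathways left to the sections. If the oldest brains stay dim, dissect them out with the eyes attached and restain. PTA is better for fine detail in the first week of development, but one stain throughout keeps the series comparable.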